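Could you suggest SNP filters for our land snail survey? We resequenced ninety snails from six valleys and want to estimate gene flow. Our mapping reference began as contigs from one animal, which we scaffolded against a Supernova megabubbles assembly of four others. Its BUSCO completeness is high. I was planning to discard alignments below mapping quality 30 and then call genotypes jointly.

Look at duplicated BUSCOs first, since completeness includes them. Your guide contains both haplotypes, and scaffolding may have falsely doubled many or most genes. Reads would then map ambiguously, and your filter would discard good loci.

If duplication jumped after scaffolding, rebuild using one pseudohap2 file from a single snail. That file may still harbor extra alleles, so check its BUSCO duplication, look for half-depth regions, and compare its length with that snail's k-mer estimate. Run Purge Haplotigs if indicated, and recheck. Then rescaffold, remap, and choose your filters.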